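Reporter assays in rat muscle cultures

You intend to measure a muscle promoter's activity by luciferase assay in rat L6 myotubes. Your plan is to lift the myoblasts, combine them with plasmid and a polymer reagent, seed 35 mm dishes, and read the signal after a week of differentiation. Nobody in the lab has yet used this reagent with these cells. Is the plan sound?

Transfecting during seeding is convenient, but it may cost you the myotubes. In mouse C2C12 cells, polymer transfection in suspension can give weak expression and visibly poor differentiation, for reasons not established. In L6 cells, treat that as a risk that is cheap to avoid.

1. Plate first and transfect at about 95% confluence, because myoblasts must be healthy and touching to fuse.
2. Make complexes at your reagent's recommended ratio, since doses differ between polymers.
3. If the transfection solution replaces the medium, start with about 400 µL per dish, such as 200 µL serum-free medium plus 200 µL complexes. The cells must stay covered, and half that volume can lower expression.
4. Restore growth medium after the exposure, then differentiate. Inspect fusion before lysis, because luminescence alone cannot show whether myotubes formed.
5. If you need suspension, test it alongside attached transfection and cells replated without complexes, scoring fusion and signal on day 7. If only attached cells fuse, suspect handling. If only transfected suspension cells fail, try less complex.

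Unless that check supports suspension, run the assay on cells transfected while attached.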